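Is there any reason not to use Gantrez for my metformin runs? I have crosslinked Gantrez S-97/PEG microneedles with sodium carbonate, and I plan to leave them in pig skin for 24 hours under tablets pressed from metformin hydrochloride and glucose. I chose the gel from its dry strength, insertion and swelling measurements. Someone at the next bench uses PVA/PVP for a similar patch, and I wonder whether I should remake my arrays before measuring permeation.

**Best answer:** Go ahead and run the diffusion cells with the arrays you have. Strength, insertion and swelling are sensible grounds for your choice.

The time to favour citric-acid-crosslinked PVA/PVP is when the reservoir is rich in hydroxypropyl-β-cyclodextrin, usually to dissolve a poorly soluble drug. That excipient can cause Gantrez/PEG tips to break off in skin over a day's wear, with no hint from dry testing. Your tablets hold only glucose and a freely soluble drug salt, so that cause is absent. You do not need a second polymer or a substitute-sugar control.

Use skin of consistent thickness, insert the arrays with the same force, and wet each tablet in the same way. Keep the receptor buffer stirred and free of bubbles, with the skin surface at about 32 °C. Sample through the 24 hours, correct for drug withdrawn in earlier samples, and plot the cumulative amount per unit area against time. The slope of any linear region gives the flux. Give the arrays the usual look when you peel them off, and report the fraction of the dose delivered.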